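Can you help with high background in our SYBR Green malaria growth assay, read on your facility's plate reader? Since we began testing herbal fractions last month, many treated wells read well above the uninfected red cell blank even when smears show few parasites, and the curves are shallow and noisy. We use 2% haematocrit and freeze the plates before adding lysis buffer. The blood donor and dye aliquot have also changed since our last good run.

The likeliest cause is fluorescence from the herbal fractions, given the timing and the high readings in treated wells with few parasites. Plant compounds can emit in the SYBR Green channel, so background rises with dose as parasite signal falls, flattening the curve. Next I'd suspect white cell DNA from the new donor, then the dye, although both should also affect your uninfected blank.

One plate without parasites should separate these. Freeze and lyse it as usual, and read at about 485 nm excitation and 530 nm emission, using the gain from your last good run.

- Add dilutions of your worst fractions to uninfected cells at 2% haematocrit, with and without SYBR Green. Signal that rises with dose without dye means autofluorescence. A rise only with dye suggests plant DNA or microbial contamination, so check for growth and filter the stocks.
- Compare untreated cells from the new donor with another donor's or leucodepleted blood. If the new blood reads high, wash it three times and remove the buffy coat carefully, or use a leucodepletion filter.
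- Compare the current dye with a fresh aliquot, including some wells spiked with DNA. Replace it if the fresh one gives better signal over background.

If the fractions are responsible, spin the assay plates, remove the medium and wash the cells once or twice with PBS before freezing, taking care not to lose the pellets. Also subtract a matched uninfected blank for each fraction at each concentration. Mix well after adding lysis buffer, leave for an hour in the dark and clear any bubbles. Include chloroquine or artesunate, and look for its usual IC50 and a Z' above 0.5.

For fractions that still interfere, use an HRP2 ELISA or flow cytometry on washed cells. Keep confirming hits by smear and checking for haemolysis, because pigments can quench fluorescence and saponins can lyse red cells, both mimicking activity.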